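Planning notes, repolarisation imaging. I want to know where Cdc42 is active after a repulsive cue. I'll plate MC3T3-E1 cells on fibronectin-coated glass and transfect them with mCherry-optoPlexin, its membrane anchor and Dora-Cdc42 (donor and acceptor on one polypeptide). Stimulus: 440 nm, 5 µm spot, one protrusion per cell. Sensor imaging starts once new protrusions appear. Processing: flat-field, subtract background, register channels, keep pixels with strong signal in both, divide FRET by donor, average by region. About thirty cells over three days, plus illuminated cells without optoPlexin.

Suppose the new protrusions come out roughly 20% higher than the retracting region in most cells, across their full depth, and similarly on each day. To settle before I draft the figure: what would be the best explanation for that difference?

Your protrusion and retracting region may differ severalfold in thickness, but donor and acceptor share one polypeptide, so volume scales both signals together and cancels in the ratio. Thickness could still matter through imperfect background subtraction. However, a 20% rise would require losing about 17% of the donor signal alone. In well-lit pixels, a rough residual error is a few percent. Registration errors would produce rims a pixel or two wide, which would not fill a protrusion several microns deep.

The other concern is that donor excitation also activates optoPlexin across the field. Recruitment takes seconds and reverses over minutes, so repeated imaging could sustain a whole-cell stimulus. But your protrusions form before sensor imaging starts, and the first exposure, roughly a second or less, precedes most downstream remodelling, which takes tens of seconds to minutes. This mainly limits the interpretation of prolonged recordings, so use the earliest frames for the figure.

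The best explanation is higher Cdc42 activity in the new protrusions than in the retracting region, consistent with repolarisation away from the cue. Report it as a 20% higher FRET ratio, since the ratio is not directly proportional to Cdc42-GTP. Imaging at this stage shows where Cdc42 is active, leaving open whether it initiated the protrusions.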